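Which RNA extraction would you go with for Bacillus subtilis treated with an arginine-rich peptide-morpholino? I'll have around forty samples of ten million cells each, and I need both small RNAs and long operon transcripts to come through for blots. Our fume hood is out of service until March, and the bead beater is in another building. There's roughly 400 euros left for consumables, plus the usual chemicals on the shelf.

I'd use lysozyme, then proteinase K, then a phenol-free column that retains small RNAs, such as Norgen's Total RNA kit. That needs no hood or beads, and fifty preps should roughly fit your budget, but get a quote.

Spin the cells briefly and freeze the pellets. Resuspend in 100 µL TE with 10 mg/mL lysozyme for five minutes at 37°C, keeping this short because transcripts can still decay. Add SDS to 0.5% and proteinase K to 0.2 mg/mL for ten minutes at 50°C, which helps free RNA from the arginine-rich peptide. Continue with the kit's lysis buffer and the full ethanol volume for small RNAs, using DTT instead of mercaptoethanol.

Yield is the main limitation. Expect a few hundred nanograms at best, whereas northerns usually take several micrograms, so scale up or pool for scarce transcripts. First try spare treated and untreated pellets, checking for similar recovery, sharp 23S and 16S at matching positions, and a tRNA band. Use the intact conjugate for this, since free peptide may not reveal an extraction artifact.

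If the kit is too expensive or loses long transcripts, add half a volume of 5 M NaCl to the digest, chill and spin. Precipitate the supernatant with glycogen and three volumes of ethanol, then wash with 70% ethanol. This leaves more DNA but is usually adequate for blots.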